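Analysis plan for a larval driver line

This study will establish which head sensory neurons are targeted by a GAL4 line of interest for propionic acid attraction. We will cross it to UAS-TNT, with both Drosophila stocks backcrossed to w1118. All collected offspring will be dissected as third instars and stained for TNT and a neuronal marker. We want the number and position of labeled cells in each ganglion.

These stocks need extra precautions when the outcome is odor preference. At 1% propionic acid, their genetic controls can show diminished attraction, which may be mistaken for a consequence of silencing. Such experiments need a dose that clearly attracts the controls, and comparisons with both driverless active TNT and the driver with inactive TNT. Our cross supplies only tissue for staining. Weaker attraction has no bearing on which cells are labeled, so ordinary staining controls are sufficient.

1. We will collect larvae of the same age from several independent vials reared at one temperature. All samples will follow the same dissection, fixation and antibody schedule.

2. Each staining batch will include larvae carrying only the driver, to reveal nonspecific antibody binding, and larvae carrying only UAS-TNT, to reveal any labeling that does not depend on GAL4. A sample without primary antibody will show autofluorescence and secondary antibody background.

3. We will acquire confocal stacks through the head sensory ganglia, with identical settings for experimental and control tissue. Torn or incompletely imaged ganglia, and those in which the neuronal marker fails, will be excluded before TNT labeling is scored.

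4. A detection threshold will be set from the negative controls and held constant within each batch. A scorer unaware of genotype will count cell bodies that exceed it and carry the neuronal marker, following each through adjacent sections to avoid counting it twice.

5. Cells will be assigned to ganglia using anatomical landmarks. Left and right sides will be recorded separately, but the larva will be the unit of replication.

6. We will report the median and range of counts for each ganglion, together with the fraction of larvae in which each identifiable cell is labeled.

Cells that stain reproducibly in the cross and are unlabeled in the negative controls will be listed as the driver's targets. We will proceed with this standard staining design.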